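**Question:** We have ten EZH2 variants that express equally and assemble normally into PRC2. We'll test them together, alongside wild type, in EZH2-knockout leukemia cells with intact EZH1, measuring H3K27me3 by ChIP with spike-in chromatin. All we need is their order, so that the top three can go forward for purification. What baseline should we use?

**Best answer:** Variable recovery between tubes is the usual fear, and your spike-in corrects for it.

A subtler issue arises whenever a negative control makes signal that the test samples don't, because subtraction then removes too much. Empty vector can do this. EZH1 builds up in EZH2 knockouts and drops back with either live or dead enzyme, so it probably gives unrescued cells additional methylation. People who need true percentages should therefore zero on a catalytically dead rescue.

That may well happen in your cells, but to mislead you it would have to change the order. Within a replicate, you subtract one number from all ten signals and divide them all by one positive number, which cannot make any two swap places.

Go ahead with ordinary empty vector. Rank the variants within each replicate, including any that fall below zero, and purify the three that rank highest overall.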